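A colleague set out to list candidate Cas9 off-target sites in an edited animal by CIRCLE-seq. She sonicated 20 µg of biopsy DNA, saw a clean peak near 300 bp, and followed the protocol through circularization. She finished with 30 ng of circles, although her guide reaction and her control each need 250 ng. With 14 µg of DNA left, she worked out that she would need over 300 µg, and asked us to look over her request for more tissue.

The request should wait until she has tried fragmenting the DNA enzymatically. Her arithmetic treats 0.15% recovery as a fixed cost, but recovery can depend heavily on how the DNA was broken. With enzymes it can reach several percent, which would make her remaining stock sufficient.

The clean peak shows only that the fragments were the right length. Sonication may leave ends that ligate poorly, and because a fragment needs two adapters to survive, that loss is squared. This explanation is untested and the evidence for the gain is thin, so she should start with a pilot.

1. Put the DNA in EDTA-free buffer, since EDTA inhibits fragmentation enzymes.
2. Run a short digestion time course on spare DNA extracted the same way, using a kit such as KAPA HyperPlus. Digest 3.5 µg for the time that gives a 300 bp average.
3. End-repair, A-tail and ligate the uracil-containing stem-loop adapter. Destroy incompletely ligated fragments with lambda exonuclease and exonuclease I.
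4. Treat with USER enzyme and polynucleotide kinase, circularize at 5 ng/µL, and clear linear DNA with Plasmid-Safe DNase.
5. Divide circle mass by input mass to get recovery, then divide 500 ng by that fraction. If recovery were 5%, she would need 10 µg in all, counting the pilot.
6. Once there are enough circles, cleave 250 ng in 100 µL with 90 nM each of Cas9 and guide. Prepare and sequence this library alongside the control.

The intended target should rank at or near the top, and the site consensus should match the guide and PAM. She should inspect odd reads, because enzymatic fragmentation occasionally joins nearby sequences from opposite strands. Candidates then need amplicon sequencing against wild-type controls, where background is around 0.1%.

More tissue is justified only if the requirement from step 5 exceeds her supply.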